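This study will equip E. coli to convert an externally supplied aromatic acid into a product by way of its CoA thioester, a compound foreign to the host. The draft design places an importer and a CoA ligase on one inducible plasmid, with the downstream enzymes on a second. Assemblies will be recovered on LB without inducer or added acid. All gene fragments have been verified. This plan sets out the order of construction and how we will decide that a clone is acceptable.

A hasty reading of empty plates or mutated inserts would blame the assembly, when correctly assembled plasmids may be killing their hosts. Promoters leak, and yeast extract can supply traces of aromatic acids. The importer and ligase could therefore lock the small CoA pool into a dead-end thioester before anything is added. Even a slow consuming enzyme may match this trace flux, so a larger plasmid that includes one may be easier to obtain. We will proceed as follows.

1. We will inspect every plasmid, including intermediates, for uptake and activation without a route that releases CoA. Undefined medium ingredients will count as possible substrates.
2. We will choose a consumer that frees CoA directly or makes a readily hydrolyzed thioester. The next pathway enzymes are preferred, provided the host supplies their cosubstrates.
3. We will put that consumer on the same plasmid before or during the step that joins importer and ligase. This is the most important change to the draft. Its genes can also remain on the second plasmid.
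4. If any construct without a consumer fails repeatedly, we will redesign it instead of sequencing many more colonies. Plating one transformation on both defined and rich media can help test the explanation, which predicts better recovery of correct clones on defined medium. Defined medium and tighter repression remain untested as remedies.
5. We will confirm both functions, since losing either could also let a clone survive. We will assay thioester formation, then test uptake by comparing growth with a transporter-free control across acid concentrations, with and without inducer. Greater inhibition with the importer supports uptake, and such inhibition without inducer indicates leak.

Support for this approach is qualitative and confined to benzoate, and CoA depletion is inferred. We therefore cannot calculate how many colonies to screen, and will record recovery for each design.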